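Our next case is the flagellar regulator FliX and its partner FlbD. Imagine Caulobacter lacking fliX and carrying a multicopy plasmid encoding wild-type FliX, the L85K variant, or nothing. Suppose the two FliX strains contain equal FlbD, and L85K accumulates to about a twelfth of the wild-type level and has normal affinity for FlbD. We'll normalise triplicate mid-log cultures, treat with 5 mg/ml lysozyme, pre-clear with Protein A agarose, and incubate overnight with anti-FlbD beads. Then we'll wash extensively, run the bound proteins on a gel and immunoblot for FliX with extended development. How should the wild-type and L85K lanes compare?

We should see a strong FliX band in the wild-type lane and a weaker, but probably still visible, band in the L85K lane. Both extracts supply equal FlbD and the affinities are the same, so recovery depends on how much FliX is available. If binding is far from saturation, we expect roughly a twelfth as much L85K. If wild-type FliX already saturates FlbD, the gap will be smaller.

Might L85K be so scarce that we miss it and wrongly infer lost binding? That would require the wild-type band itself to be within about twelvefold of the detection limit. With multicopy expression, enrichment on beads and extended development, that is unlikely for a working antibody. Extensive washing should also remove a similar fraction of both proteins, given their equal affinity.

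Long development may saturate the wild-type band and make the lanes look closer than they are. Against the empty-plasmid lane, which should have no FliX band, we read the fainter L85K band as less protein binding normally.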